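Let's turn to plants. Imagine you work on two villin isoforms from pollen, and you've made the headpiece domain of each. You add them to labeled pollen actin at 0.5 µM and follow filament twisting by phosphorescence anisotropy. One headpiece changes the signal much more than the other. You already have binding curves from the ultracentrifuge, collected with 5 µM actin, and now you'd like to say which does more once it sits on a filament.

We get data like these because pellets are easier to quantify with plenty of actin, while spectroscopy needs little. But the fitted constants don't always carry over. One headpiece could match your prediction and the other fall short by half, even after you correct for depletion. You'd underrate that one twofold.

So spin both again at 0.5 µM, in ten times the volume, under cuvette conditions at every dose. Plot the change in motion against measured headpiece per actin subunit. We don't know how often predictions fail, and those spins will test yours.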